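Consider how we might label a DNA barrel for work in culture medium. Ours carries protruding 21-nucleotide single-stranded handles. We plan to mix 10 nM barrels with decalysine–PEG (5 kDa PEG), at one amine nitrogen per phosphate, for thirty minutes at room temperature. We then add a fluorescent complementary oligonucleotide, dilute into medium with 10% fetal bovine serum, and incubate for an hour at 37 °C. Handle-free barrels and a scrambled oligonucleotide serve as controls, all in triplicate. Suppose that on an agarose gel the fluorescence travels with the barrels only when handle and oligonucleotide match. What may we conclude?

Let's start with what the oligonucleotide meets. Decalysine binds the barrel's phosphates, and its PEG chains form a layer a few nanometres thick. Could that hide our handles? A 21-base duplex is about 7 nm long, so some shielding is plausible. But PEG is a flexible, water-filled layer that a short strand can penetrate, and the lysine contacts can rearrange as bases pair. To defeat labelling, the coat would have to block nearly every handle, and then we would not see the matched signal. At most, it may slow binding or reduce occupancy.

Next we ask whether the cationic coat simply grabs the fluorescent strand. At one nitrogen per phosphate we have little excess positive charge. More decisively, electrostatic sticking would also label handle-free barrels and work with the scrambled strand. Neither happens. Those controls also rule out free dye or serum-bound label that merely runs in the same place, which matters because nearly neutral coated barrels may stay close to the well.

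Finally, serum nucleases could trim exposed DNA. We might lose some label in an hour, but wholesale cleavage would have separated the fluorescence from the barrels, and we see them travelling together.

So we may conclude that handles remain available after the coating step, that the label attaches by sequence-specific hybridization, and that barrel-bound label is present after an hour in 10% serum at 37 °C. The labelling method works under these conditions, although this gel alone does not tell us what fraction of handles is occupied.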